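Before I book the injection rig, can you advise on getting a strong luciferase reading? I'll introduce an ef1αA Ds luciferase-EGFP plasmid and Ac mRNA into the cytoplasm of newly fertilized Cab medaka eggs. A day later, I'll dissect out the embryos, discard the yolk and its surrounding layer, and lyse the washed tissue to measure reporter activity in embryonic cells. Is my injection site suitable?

Stay with the cytoplasm. You are measuring expression in the embryo's own cells, and that site gives the stronger signal in them.

There is a reason to inject elsewhere when eggs are lysed whole. For one-day Cab medaka given an ef1αA Ds plasmid and Ac mRNA, yolk injection yields about 3.5 times the luciferase activity of cytoplasmic injection. Its fluorescence sits mainly in the yolk, though, and you will discard that material before lysis. You would be accepting lower survival and weaker expression in the tissue you keep.

Use final concentrations of 10 ng/µL plasmid and 100 ng/µL Ac mRNA, and inject a consistent volume while the eggs are still at one cell. Keep them at 28°C, allowing for the loss of about a fifth by the next day. Select those with fluorescence in the embryo itself, then dissect and rinse them all in the same way. Take uninjected siblings through the same dissection to establish background. Subtract that background and report luciferase activity per unit of protein in the washed tissue.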